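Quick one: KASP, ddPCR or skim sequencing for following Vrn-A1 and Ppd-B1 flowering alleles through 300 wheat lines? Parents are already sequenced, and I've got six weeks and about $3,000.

I'd use KASP, with a little ddPCR for validation. The catch is that both genes have copy number alleles, which ordinary KASP doesn't count. A linked SNP tells you which parent supplied the region, but tandem arrays can gain or lose copies while the SNP stays the same. That may be rare in wheat, so start with a spot check.

1. In week one, compare parental sequence and read depth at both genes, including the Vrn-A1 promoter and first intron, to establish what is segregating.
2. Order two or three assays per locus straight away, since delivery is the likeliest delay. Use published assays where they distinguish your parents, and otherwise close SNPs on either side. Check primers against all three homoeologues.
3. In weeks two and three, test on the parents, a 1:1 parental DNA mix, water controls and about 20 lines. Start with 5 µL reactions, 10 to 50 ng DNA and the standard 61 to 55°C touchdown.
4. In week four, run everyone with the best two assays per locus. That's 1,200 reactions, and I'd allow roughly $1,000 to $1,500 including primers and simple extractions in house, subject to local prices.
5. Spend the remaining time on repeats and, if copy number segregates, ddPCR on the parents, any recombinants and about ten lines from each marker class. If homozygous lines match their parent's count, stay with KASP.

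ddPCR becomes the better main method if you need actual copy numbers, if counts vary within a marker class, or if the lines come from so many parents that SNPs no longer tag the alleles reliably. In those cases, test flowering time against measured copies within each genotype at the other locus, since the SNP could miss a dosage effect. Running both genes on 300 lines could consume your whole budget. Digest the DNA with an enzyme that cuts between copies but outside the amplicons, or tandem copies will share droplets and be undercounted.

Skim sequencing is worthwhile only if you also want genome-wide genotypes, and both cost and turnaround would be tight.

If KASP clusters look loose, add three cycles and reread before redesigning. A SNP present in only some gene copies can also shift clusters, making fixed lines look heterozygous.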